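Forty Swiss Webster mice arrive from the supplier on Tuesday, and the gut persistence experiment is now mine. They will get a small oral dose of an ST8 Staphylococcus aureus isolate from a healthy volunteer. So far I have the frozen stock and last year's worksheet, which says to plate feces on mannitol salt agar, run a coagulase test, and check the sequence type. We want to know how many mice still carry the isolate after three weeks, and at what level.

What would this worksheet show if our isolate never took? I'd expect no S. aureus, but only if the mice arrived without any. Commercial mice can carry residents, even ST8 ones, that may block a newcomer. Every box could be ticked without one cell of our isolate surviving.

So I need a baseline and a finer identifier. Before dosing, I'll culture nasal swabs and feces, freeze any S. aureus, and exclude cages with carriers. Some remaining cages will get vehicle alone, to reveal carriage I missed. I have no reliable estimate of how common such residents are, so each shipment needs its own screen.

At three weeks, I'll compare spa sequences from recovered colonies, the stock, and any residents. If a resident shares our spa type, I'll need genomes.

The chance of missing a strain at frequency f among n random colonies is (1 − f)^n, so 29 per mouse gives about 95% detection of a 10% minority. I'll report the proportion with confirmed inoculum, and calculate burden as total CFU times the matching fraction.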